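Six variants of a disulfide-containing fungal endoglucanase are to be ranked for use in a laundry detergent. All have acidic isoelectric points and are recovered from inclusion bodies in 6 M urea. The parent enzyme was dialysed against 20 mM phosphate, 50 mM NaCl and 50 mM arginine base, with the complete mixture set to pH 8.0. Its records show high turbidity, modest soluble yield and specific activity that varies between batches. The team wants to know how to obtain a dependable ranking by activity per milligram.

Measured specific activity equals the folded enzyme's specific activity multiplied by the fraction of soluble protein that is correctly folded. Replication cannot separate those factors, so the ranking depends on good refolding.

Folding competes with aggregation, and pH can shift that competition. At pH 8, 20 mM phosphate contains only about 2 mM of its acidic form. Adding 50 mM arginine base, whose amino pKa is about 9, therefore protonates roughly 2 mM of those amino groups:

pH ≈ 9 + log10(48/2) ≈ 10.4.

This alkalinity plausibly strengthens repulsion between chains and accelerates disulfide exchange. Setting the complete mixture to 8 discards any such help. The procedure follows from this.

1. Add arginine base (8.71 g/L) only after the phosphate and salt are at pH 8.0. Log the chilled pH and, above all, leave it uncorrected.
2. Since the benefit has little evidence behind it, prepare comparison portions at pH 9 and 8 using HCl. If material permits, include carbonate without arginine at the uncorrected pH.
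3. Equal volumes average their concentrations, so slowly double the reduced, stirred sample on ice three times, with 2, 1 and 1 M urea buffers. Urea falls to 4, 2.5 and 1.75 M. Add half a volume of urea-free buffer with 0.2 M arginine, ending at or below 0.5 mg/mL protein.
4. Dialyse small portions in separate cold baths for about 16 hours, then 6–12 hours in replacement buffer.
5. Measure A340, protein remaining after centrifugation, and specific activity at one fixed pH. Inspect a non-reducing gel for linked oligomers. Select the largest product of soluble milligrams and units per milligram.
6. Trial the storage buffer on a folded aliquot before transferring everything.

Confirm the choice for each variant before ranking. Deamidation, disulfide damage and carbamylation could also distort the order, so use fresh urea, minimise time in alkali, and spare any alkali-sensitive variant this treatment.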